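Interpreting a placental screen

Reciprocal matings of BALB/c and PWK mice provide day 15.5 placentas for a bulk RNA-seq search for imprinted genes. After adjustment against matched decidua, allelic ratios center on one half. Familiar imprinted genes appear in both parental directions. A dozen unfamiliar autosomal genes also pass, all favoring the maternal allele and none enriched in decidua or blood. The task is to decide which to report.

Every newcomer is maternal, although the known genes go both ways. That asymmetry points toward maternal cells clinging to invasive trophoblast. Because they form only a sliver of the decidua, their specialized transcripts look ordinary in the reference and survive subtraction. Neither the centered ratios nor agreement between crosses excludes this source.

Check each candidate in situ for expression on the maternal side of the boundary, then measure its alleles in verified fetal cells. Pending that measurement, report all twelve as maternally biased in tissue, with imprinting neither established nor disproved.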